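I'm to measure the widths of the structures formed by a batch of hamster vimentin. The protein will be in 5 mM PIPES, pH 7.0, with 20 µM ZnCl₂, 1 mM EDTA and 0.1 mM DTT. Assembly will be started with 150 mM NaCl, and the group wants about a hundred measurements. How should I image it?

The familiar worry about uranyl stain precipitating with phosphate doesn't arise, since the buffer is PIPES.

I'm more interested in the fact that a grid keeps only what sticks, so a poorly retained class of material can vanish from the result. River water extractions suffer from this when charged organic molecules run through the collecting cartridge, taking their bound metals along. With vimentin, zinc can make thick bundles that grids miss, probably through weak adsorption or washing, and those need light microscopy on an unwashed slide. Losing them would bias my widths downward.

But that requires zinc to be available to the protein. EDTA binds it very tightly at this pH and is in fiftyfold excess, so there will be no zinc bundles to lose. This is ordinary NaCl assembly.

I'll use negative-stain electron microscopy as usual. I'll adsorb the sample to carbon grids, wash, stain, and measure filaments across several grid squares at a calibrated magnification, expecting widths near 10 nm.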